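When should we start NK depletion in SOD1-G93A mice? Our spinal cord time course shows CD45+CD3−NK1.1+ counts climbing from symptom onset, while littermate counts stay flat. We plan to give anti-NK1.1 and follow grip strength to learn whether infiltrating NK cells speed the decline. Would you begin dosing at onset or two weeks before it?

Your curve cannot set that date until you know which cells are climbing. In symptomatic cord, microglia and CD45-high F4/80+ myeloid cells can display NK1.1. Microglia also turn up its gene, Klrb1c, so the signal appears real. Your rise could occur without any additional innate lymphocytes, and the depleting antibody might act on myeloid cells too. Some labs do report NK infiltration, so check your own colony.

Repeat the key ages with CX3CR1, F4/80, NKp46 and CD49b added. Separate CD45-intermediate CX3CR1+ microglia and CD45-high myeloid cells bearing CX3CR1 or F4/80, then count CD3−NK1.1+NKp46+CD49b+ cells among the remainder. For every compartment, multiply its total by the fraction above its own NK1.1 background and subtract the littermate value. This locates the increase.

If NK cells rise and NKp46 staining in sections agrees, begin dosing before that corrected rise, and monitor myeloid populations after treatment. If only myeloid cells account for it, rethink the experiment, because better grip strength after anti-NK1.1 would not by itself implicate infiltrating NK cells.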